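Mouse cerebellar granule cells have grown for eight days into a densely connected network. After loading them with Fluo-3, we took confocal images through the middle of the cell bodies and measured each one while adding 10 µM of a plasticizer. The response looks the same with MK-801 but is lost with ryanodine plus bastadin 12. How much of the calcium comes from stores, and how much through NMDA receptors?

The optical section passes through the cell bodies, leaving most of the dendritic network unmeasured. To see why that matters, write the mean fluorescence change over all cellular area as ΔF(all) = wΔF(soma) + (1 − w)ΔF(neurite), where w is the somatic share of the pixels.

Your outlines set w to 1. The first term favours ryanodine-sensitive stores, while the discarded term covers the membrane where NMDA receptors concentrate. Both blocker results are therefore compatible with either no influx or a great deal.

Recover the missing term by refocusing to include neurites. Divide each of the three background-subtracted changes by its own baseline, and inspect them separately. Repeat at 3, 10, and 30 µM with each blockade, both, and neither, since somatic sensitivity to MK-801 may need a severalfold higher concentration.

The location of entry is inferred, so also use a measure that needs no outlines. Expose cultures to plasticizer and ⁴⁵Ca for ten minutes, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. NMDA receptor-dependent uptake equals (plasticizer − vehicle) − (plasticizer with MK-801 − MK-801 alone). If it persists under store blockade, it probably does not require release. Counts and fluorescence are different quantities, so report both without a percentage split.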